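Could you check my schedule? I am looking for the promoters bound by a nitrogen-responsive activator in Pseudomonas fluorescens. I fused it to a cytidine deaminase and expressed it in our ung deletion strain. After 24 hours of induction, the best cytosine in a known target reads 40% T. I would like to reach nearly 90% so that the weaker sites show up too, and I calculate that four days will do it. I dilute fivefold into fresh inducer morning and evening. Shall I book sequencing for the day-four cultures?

Your forecast may be wrong in direction, because day four could well show less editing than day one. The curve 1 − exp(−kt) gives 87%, but it ignores competition. Edited cells probably get outgrown because some of their mutations are costly, although that explanation has not been proved.

Your three extra days add about 14 generations. With no new editing, a growth deficit s multiplies the odds of carrying an edit by 2^(−sg) over g generations. A hypothetical 15% deficit would take your 40% down to about 13%. Continued induction need not make up that loss.

Let a measurement set the date. Start three independent cultures, induce near an OD600 of 1.0 and keep your dilution routine. Bank cells every 12 hours for two days. Read several known promoters, both strong and weak, by Sanger sequencing, and plot the most edited position in each against time. Send the banked cells from the maximum for roughly 100-fold coverage, alongside parent, empty-vector and deaminase-only controls. If you must commit today, choose the 24-hour samples.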